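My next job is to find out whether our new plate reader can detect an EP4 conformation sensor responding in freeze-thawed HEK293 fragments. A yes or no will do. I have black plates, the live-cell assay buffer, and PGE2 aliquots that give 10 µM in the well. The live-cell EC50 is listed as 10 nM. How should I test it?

I'm leaning on a potency from another preparation, and binding can change with a protein's surroundings. Prostanoid receptors can need 10 to 30 times more agonist in membranes. The cause is unknown and labs' results are mixed, so anyone wanting a fragment EC50 should check it directly.

To mislead me, however, the shift would have to pull my dose well off the plateau. These aliquots give 1,000 times the cellular EC50, which still yields 97% of maximum after a 30-fold loss. My answer will be the same either way. I'll record baselines, add PGE2 or vehicle to triplicate wells, and compare the raw changes.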